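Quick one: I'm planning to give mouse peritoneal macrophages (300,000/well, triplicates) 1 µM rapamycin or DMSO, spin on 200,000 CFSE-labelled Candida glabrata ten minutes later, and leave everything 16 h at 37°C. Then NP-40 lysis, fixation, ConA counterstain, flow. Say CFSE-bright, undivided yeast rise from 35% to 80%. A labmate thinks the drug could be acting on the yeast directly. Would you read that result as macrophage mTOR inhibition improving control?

The CFSE signal tells you whether a yeast cell divided, but not what stopped it, so your labmate's point turns on how much drug the yeast see. Rapamycin is an antifungal, and C. glabrata has both the FKBP12 and the TOR kinase through which it arrests growth. Your 1 µM is about 900 ng/mL, whereas susceptible yeasts respond at roughly a few to a hundred ng/mL. With no washout, it is present for all 16 hours. Serum binding is unlikely to close that gap, and phagocytosis offers little shelter from a drug that crosses membranes.

Arrested yeast would stay CFSE-bright, survive NP-40 and stain with ConA, just like yeast restrained by macrophages. That could easily account for the whole rise from 35% to 80%. Pretreating and washing would help only partly, because macrophages retain rapamycin and can pass it to the yeast.

So no, I wouldn't read this as improved macrophage control. Direct inhibition of the yeast is the likeliest explanation. Run labelled yeast without macrophages in the same medium for 16 hours with rapamycin or DMSO, where I expect the drug alone to preserve much of the CFSE signal. To isolate the host contribution, use an FKBP12-deficient (fpr1Δ) laboratory strain, after confirming that rapamycin doesn't slow it, or omit the drug and deplete Raptor in the macrophages. An increase in undivided yeast under those conditions would support your interpretation.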